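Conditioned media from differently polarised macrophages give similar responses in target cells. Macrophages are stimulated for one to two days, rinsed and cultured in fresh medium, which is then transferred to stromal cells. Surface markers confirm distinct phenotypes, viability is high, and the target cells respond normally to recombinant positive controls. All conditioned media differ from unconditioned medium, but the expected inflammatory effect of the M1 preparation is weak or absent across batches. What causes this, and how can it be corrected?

The likeliest cause is that rinsing discards the main cytokine burst. M1 cells release TNF, IL-1β and IL-18 mostly in the first day, although their surface markers persist. Shared factors such as TGF-β, metabolites and nutrient depletion can then dominate the response.

Measure these cytokines, IL-6, IL-8, IL-12 and MCP-1 in both the 0 to 24 hour supernatant and the final medium.

- If only the first is rich in early cytokines, rebuild each phenotype's medium from recombinant factors at those concentrations, omitting the stimuli, which can affect stromal cells directly. Cocktails miss unmeasured factors, so check that adding the stimuli back reproduces the early medium's effect. Alternatively, stimulate for 2 to 4 hours, rinse, collect for 12 to 24 hours and remeasure.
- If both are rich, suspect dilution or masking. Test 25 to 75% conditioned medium in low, matched serum.
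- If both are weak, increase cell density and use fresh LPS with IFN-γ.

Failing that, collect for 24 hours without washout, alongside a cell-free control containing the same stimuli.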